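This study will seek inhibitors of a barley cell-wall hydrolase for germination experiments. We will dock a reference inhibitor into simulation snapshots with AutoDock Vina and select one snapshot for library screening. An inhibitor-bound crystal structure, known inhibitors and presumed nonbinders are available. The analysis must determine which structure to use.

Crystal resemblance will be tested before it excludes anything. In ICM screens of ligand-refined β2-adrenergic and A2A receptors, some crystal-like models underperform the crystal and some differently posed ones outperform it. If barley hydrolase behaves likewise, filtering could remove our best snapshot.

We will cluster snapshots by ligand contacts, then screen the crystal, three crystal-like snapshots and three dissimilar cluster leaders. Half the compounds will select group winners, and half will compare them, with bootstrapped uncertainty. A winning crystal will be used. Otherwise, we will keep filtering unless a dissimilar snapshot wins beyond noise, in which case we will try cluster leaders first.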